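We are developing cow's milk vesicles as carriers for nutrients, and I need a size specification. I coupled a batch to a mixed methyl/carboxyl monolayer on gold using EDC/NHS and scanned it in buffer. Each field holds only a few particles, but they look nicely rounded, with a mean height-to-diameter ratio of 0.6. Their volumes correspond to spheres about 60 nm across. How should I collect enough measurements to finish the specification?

Test the attachment before collecting more scans. Nearly empty fields may mean that you are seeing fragments or a selected minority, and both can look round. On this coating, diameters can come out around half the true value even after volume correction.

Put the same batch on polylysine and glutaraldehyde, which tends to retain more vesicles and keep them taller. Give fresh mica three 30-minute incubations, each followed by a thorough pH 7.2 PBS rinse: 0.01% (w/v) poly-L-lysine (100–200 µL), 0.2% glutaraldehyde in water (100–200 µL), and sample in amine-free buffer (about 15 µL). Scan within a day, submerged, tapping with a roughly 0.1 N/m lever.

For about 100 particles per surface, obtain height H and tip-corrected diameter D. Plot H/D against (D²H)^(1/3). A downward trend means that bigger vesicles are flattening more.

The surface ranking rests on little evidence and may differ for milk. Size the stock by electron microscopy or light scattering, allowing for scattering's bias toward large particles, and base your specification on whichever surface agrees better.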